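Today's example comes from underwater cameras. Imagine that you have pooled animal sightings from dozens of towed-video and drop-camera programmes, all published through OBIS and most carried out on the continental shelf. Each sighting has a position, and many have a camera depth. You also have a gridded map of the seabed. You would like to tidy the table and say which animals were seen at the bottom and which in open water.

Run two checks, and report them separately. First, exclude sightings reported below 500 m but positioned on that contour's shallow side, probably under one percent. Second, flag, without deleting, sightings deeper than their seabed pixel by more than their depth accuracy. Why keep them? Bottom cameras work right at the cutoff, where small errors could tip them over. Deletion can cost half your sightings with depths, mostly on the shelf, leaving survivors only a few percent benthic. Experience elsewhere is mixed, so measure your own loss on a random sample.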